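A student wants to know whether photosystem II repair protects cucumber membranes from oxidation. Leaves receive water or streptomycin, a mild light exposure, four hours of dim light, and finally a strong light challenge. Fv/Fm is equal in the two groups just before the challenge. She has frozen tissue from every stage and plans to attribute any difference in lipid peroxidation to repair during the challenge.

Leaves with equal Fv/Fm can hold different amounts of zeaxanthin, because streptomycin can slow its epoxidation even after mild stress.

**1. Why does this matter for her conclusion?**

Zeaxanthin helps protect membrane lipids. If treated leaves enter the challenge with more of it, the groups differ in pigment as well as repair, and the extra protection could mask some of the cost of losing repair.

**2. Doesn't the epoxidase's nuclear gene rule this out?**

No. It means only that streptomycin does not directly block the enzyme's synthesis. The slowdown appears indirect and may follow impaired repair before extra photoinhibition is visible. That explanation remains a hypothesis.

**3. What should she do first?**

She should measure zeaxanthin (Z), antheraxanthin (A) and violaxanthin (V) by HPLC, then compare 100 × (Z + 0.5A)/(V + A + Z) between groups after the mild exposure and just before the challenge. The effect is not widely documented, so she needs replication that can reveal a gap of around ten points. If one opens, she cannot credit repair during the challenge alone.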